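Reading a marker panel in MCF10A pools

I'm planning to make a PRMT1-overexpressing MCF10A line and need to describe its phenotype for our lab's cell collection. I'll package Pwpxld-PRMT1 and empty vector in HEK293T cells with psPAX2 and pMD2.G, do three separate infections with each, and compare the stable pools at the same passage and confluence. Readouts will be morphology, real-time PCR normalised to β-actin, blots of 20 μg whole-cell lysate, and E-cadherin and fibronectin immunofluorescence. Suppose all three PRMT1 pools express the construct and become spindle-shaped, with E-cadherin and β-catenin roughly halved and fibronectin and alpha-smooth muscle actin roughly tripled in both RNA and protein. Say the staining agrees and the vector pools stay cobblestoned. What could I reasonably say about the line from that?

I start by asking what separates these pools besides PRMT1. MCF10A cells can look mesenchymal when sparse or after drifting in culture, but passage and confluence are matched, and both arms have been through lentiviral infection. Three independent pools also make a chance integration site or an odd founding clone an implausible explanation.

Next I wonder whether β-actin really cancels, since cells changing shape may change their actin expression. If it doubled, E-cadherin and β-catenin would appear halved, but fibronectin and smooth muscle actin would appear lower too. No shared denominator can push the two sets in opposite directions, and their roughly sixfold shift relative to each other is independent of it. Blots loaded by total protein, staining and morphology also agree without relying on the PCR reference. At most, I would expect some error in the exact fold changes.

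Then there is dose. The empty vector doesn't match the burden of extra enzyme, and the construct might produce more PRMT1 than breast tumours do. That would matter for a claim that endogenous PRMT1 drives the same change in cancer. Here the job is to describe an overexpressing line, and its phenotype is real at whatever level it expresses. General sickness from excess protein would also be a poor explanation for this coordinated, reciprocal marker change. I would simply record the degree of overexpression.

I would therefore be comfortable writing that stable PRMT1 overexpression in MCF10A produces a phenotype consistent with epithelial-to-mesenchymal transition, with spindle morphology, roughly halved E-cadherin and β-catenin, and roughly tripled fibronectin and alpha-smooth muscle actin in RNA and protein, across three independent pools compared with matched vector controls. I would include the passage and culture conditions, and note that migration, invasion and tumorigenicity have not been tested.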